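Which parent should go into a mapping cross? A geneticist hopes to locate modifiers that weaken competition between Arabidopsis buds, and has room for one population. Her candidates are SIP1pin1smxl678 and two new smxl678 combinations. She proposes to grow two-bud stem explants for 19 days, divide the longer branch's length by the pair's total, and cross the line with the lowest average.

Follow both buds daily in all three candidates before choosing a parent.

Question 1. How could the lowest average select the wrong trait?

In SIP1pin1smxl678 explants, an initially dominant bud often stops and the other then grows, pulling the ratio toward 0.5. She could end up mapping early branch arrest while believing it to be weak competition. The new combinations remain an open question, and would carry the same risk if their leaders also stop.

Question 2. How does she tell the growth patterns apart?

She keeps explants with a bud growing faster than 2.5 mm/day, noting their percentage. For each, she plots top against bottom length and joins the readings through day 19. A diagonal trace indicates concurrent growth. A trace that runs beside an axis and then curves toward the diagonal indicates one bud succeeding the other.

Question 3. How does that settle the cross?

For lines without succession, she can use the final ratio. For lines with it, she reports the traces alongside the ratio and does not count a low value as weak competition. She should cross a low-scoring line whose buds grow together, and postpone the cross if none qualifies.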